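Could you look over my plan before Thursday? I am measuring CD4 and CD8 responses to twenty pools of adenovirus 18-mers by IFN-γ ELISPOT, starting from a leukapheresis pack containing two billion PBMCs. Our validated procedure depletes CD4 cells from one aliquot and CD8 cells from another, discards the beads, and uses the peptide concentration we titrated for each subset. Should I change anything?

Go ahead as written. When blood is scarce, discarding captured cells halves the number of tests available, and it pays to plate both fractions from a single anti-CD8 separation. Your leukapheresis removes that constraint.

Twenty pools and two controls in triplicate require 66 wells per subset. At 500,000 starting PBMCs per well, both assays together consume 66 million cells, a small share of your supply. Deplete two aliquots of about 40 million each, check purity by flow cytometry, and use your established concentrations. Switching would add validation work to save cells you can easily spare.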